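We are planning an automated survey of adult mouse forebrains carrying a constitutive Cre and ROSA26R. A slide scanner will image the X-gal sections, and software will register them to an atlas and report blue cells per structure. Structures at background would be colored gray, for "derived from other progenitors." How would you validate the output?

Validate the gray structures at the bench. The scanner can only count stained cells, and a structure can be unstained despite receiving neurons from your progenitors.

Begin with the driver, since suitable ones make ROSA26R label most adult forebrain neurons. Confirm in embryos that Cre recombines efficiently in the progenitors before their neurons are born. If it is weak, deleting any retained neomycin cassette may help.

Neuronal coverage differs between labs, so check yours by β-gal and NeuN immunostaining in several brains and a Cre-negative control. Cre-dependent double labeling in a gray structure means X-gal missed neurons. Poor labeling in a known target means revisiting Cre first.

For the remaining gray structures, make a separate cross to a Tau neuronal reporter, matching age and atlas levels across several litters. It omits progenitors, but limited embryonic evidence suggests it catches additional neurons.

Color in any structure that labels reproducibly by either route, and change the gray legend to "no contribution detected with this driver and these reporters at this age."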